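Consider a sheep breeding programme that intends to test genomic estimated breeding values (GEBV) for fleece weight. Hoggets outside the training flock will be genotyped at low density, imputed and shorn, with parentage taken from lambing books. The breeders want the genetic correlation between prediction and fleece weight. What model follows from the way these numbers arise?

Most analysts would first fix the GEBV residual near zero. With true genotypes M and marker effects b, the GEBV is g = Mb. This is additive, so a correct pedigree relationship matrix A gives Var(g) = A·Va and heritability 1.

In practice we observe M + D, where D holds any genotype errors, so g = Mb + Db. The second term need not follow A, and A itself may be wrong. Approximating the departure by an independent residual gives:

g = mean + a + e

Var(g) = A·Va + I·Ve

h² = Va/(Va + Ve)

Setting Ve to zero thus dictates h². In beef cattle with imputed genotypes and recorded pedigrees, estimates can be as low as about 0.4. For sheep, assume neither that shortfall nor full heritability.

Now add pre-adjusted fleece weight, y = contemporary group + u + ε, with additive variance Vu. The genetic correlation is Cov(a,u)/√(Va·Vu). Each hogget supplies both records, making Cov(e,ε) estimable.

Therefore estimate all four variances and both covariances by bivariate REML, and report h² with the genetic correlation, giving standard errors for each.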